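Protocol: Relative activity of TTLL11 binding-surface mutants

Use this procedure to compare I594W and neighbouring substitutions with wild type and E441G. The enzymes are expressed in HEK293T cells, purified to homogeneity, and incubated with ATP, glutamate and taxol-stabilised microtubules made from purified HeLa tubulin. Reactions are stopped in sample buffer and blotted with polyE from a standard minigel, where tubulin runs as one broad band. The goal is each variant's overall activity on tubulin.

1. Check what went into the tube. In lysates of TTLL11-transfected HEK293T cells, an unidentified substrate between α- and β-tubulin makes binding mutants look too active. These reactions contain purified enzyme and purified tubulin, so that cellular substrate should be absent and the standard minigel is sufficient.
2. Use equal enzyme concentrations and stop while product is still accumulating steadily, because a plateau hides differences between variants.
3. Include a reaction without enzyme, which measures any glutamylation already on the tubulin. E441G should give about the same value.
4. Dilute the wild-type reaction to find the linear range, since saturation makes weak variants seem closer to normal.
5. Draw a single box around the whole tubulin band. Both subunits count towards overall activity, so there is no reason to separate them.
6. Divide polyE by total tubulin to correct for loading, and call this R. Report (R_variant − R_no-enzyme)/(R_wild-type − R_no-enzyme), using independent reactions to show how much the estimate varies.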